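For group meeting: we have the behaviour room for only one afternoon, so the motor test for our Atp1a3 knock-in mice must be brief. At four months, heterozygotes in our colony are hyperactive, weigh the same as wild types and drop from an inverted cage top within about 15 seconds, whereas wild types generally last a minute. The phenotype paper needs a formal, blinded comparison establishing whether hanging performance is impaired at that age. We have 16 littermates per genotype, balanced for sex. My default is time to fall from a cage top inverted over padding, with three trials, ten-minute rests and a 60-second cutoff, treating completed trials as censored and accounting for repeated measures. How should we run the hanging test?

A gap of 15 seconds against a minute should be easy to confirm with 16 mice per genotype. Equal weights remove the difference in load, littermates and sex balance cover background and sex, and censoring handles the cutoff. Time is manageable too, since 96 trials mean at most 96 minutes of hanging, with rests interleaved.

The remaining question is whether time to fall can support the claim you want to make. A cage top is a forgiving surface with many holds, so an impaired mouse might find some way to last the minute and look normal. That would be a concern if both genotypes were reaching the cutoff. Your heterozygotes come off at about 15 seconds, so whatever help the grid gives them, it is not hiding the difference, and a harder task is unnecessary.

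An early fall could reflect weakness, poor coordination or restlessness, and latency cannot separate these. But you are asking whether hanging performance is impaired, and staying on for a quarter as long as littermates of equal weight answers that whichever cause lies behind it. What your observation still lacks is blinding and a formal analysis, both of which the plan supplies.

Run the cage-top test as proposed, at one fixed height over padding, with three blinded trials, ten-minute rests and the 60-second cutoff. Rotate through groups of mixed genotype so that the rests overlap, censor completed trials and account for repeated measures. Describe the outcome as hanging performance, without attributing it specifically to muscle strength.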